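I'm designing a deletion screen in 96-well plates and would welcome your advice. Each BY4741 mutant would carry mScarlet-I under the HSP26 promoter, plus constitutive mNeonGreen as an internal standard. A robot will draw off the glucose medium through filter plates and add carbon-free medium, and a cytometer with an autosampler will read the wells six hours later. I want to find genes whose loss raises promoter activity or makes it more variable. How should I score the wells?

Take mNeonGreen out of the denominator, and divide each cell's red fluorescence height by its forward-scatter height (FSC-H). Your robot imposes abrupt glucose withdrawal, after which constitutive mNeonGreen turns faint and irregular in BY4741 while mScarlet-I endures. Dividing by that standard inflates and widens the ratio, which is exactly what you intend to call a hit. Size follows constitutive expression and gives you a reference that needs no green.

The fading might be acid quenching, since about a fifth of cells acidify strongly, or it might reflect damage to or breakdown of the protein. The plan is the same either way.

1. Keep your HSP26 reporter, which is already the right colour. Validate the final construct with a known inducer such as heat shock, scoring it as red/FSC-H.
2. Before screening, put three cultures carrying both proteins under matching constitutive promoters through the robot. Filter control wells identically, but refill them with ample glucose.
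3. Read those cells before the exchange and at 4 and 8 hours. If green dims or scatters while red follows size, continue with red/FSC-H. If red comes uncoupled from size too, neither score is usable. The internal standard is acceptable only if green/red stays in a single narrow peak at its starting position. This run flags the artefact but leaves its mechanism open.
4. If you add a dead-cell dye, avoid propidium iodide, because its fluorescence would be counted with the reporter's.
5. Include the parent strain on every plate, and gate single cells before calculating anything.
6. Repeat the constitutive check in candidate mutants, since deletions can alter cell size. Take pre-shift readings too, because persistent red may be protein left from growth in glucose.

Scaling to scatter has been put to use, though not ranked against two-colour scoring for accuracy. Score each well by the median and spread of its red/FSC-H values, and call hits relative to the parent on that plate.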